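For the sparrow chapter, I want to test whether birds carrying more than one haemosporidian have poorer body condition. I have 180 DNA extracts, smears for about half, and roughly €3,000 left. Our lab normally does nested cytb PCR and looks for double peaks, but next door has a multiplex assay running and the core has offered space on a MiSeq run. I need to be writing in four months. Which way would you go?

I'd run the multiplex on all 180, alongside your usual nested PCR, and sequence the positives. Both assays are already working, so you could finish in six to eight weeks, probably within budget. Double peaks alone miss many coinfections because nested PCR often favours one parasite.

Check first that the multiplex is the kind that separates Plasmodium, Haemoproteus and Leucocytozoon by band size. If so, it detects mixed genera, while Sanger traces add some of the mixtures within a genus. Try about 20 extracts first, including known mixtures, then run everything in duplicate with blanks and positive controls, using roughly 25 to 50 ng of DNA. Match sequences against MalAvi, and read the smears blind as a cross-check.

MiSeq is better if your sparrows mostly carry several lineages of one genus, which your lab's old traces should indicate. In that case I'd make it the main method, provided the core can commit to data within two months and the quote covers library preparation and replicates. Ask for paired 300-base reads for the standard cytb fragment.

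Before spending much, estimate how many coinfected birds you'll have. With only 15 or 20, you'll detect only a large effect. Model mass against infection group (uninfected, single or multiple), with tarsus length, sex, age and season as covariates, and make single versus multiple your planned comparison.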